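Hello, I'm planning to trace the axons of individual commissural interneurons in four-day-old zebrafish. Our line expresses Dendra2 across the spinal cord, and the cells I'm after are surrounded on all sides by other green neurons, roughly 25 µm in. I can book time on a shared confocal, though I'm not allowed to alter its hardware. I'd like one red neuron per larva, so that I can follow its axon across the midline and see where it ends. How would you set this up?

I would try primed conversion alongside the usual 405 nm method before committing your fish. Violet light can mark neurons above and below your target, and you could end up following a neighbor's axon. Blue and red light delivered together can mark one Dendra2 neuron in larval cord with negligible signal next door. This works on an Olympus FV1200 without a beam-separating filter, and the comparison below will tell you whether it does on your instrument.

1. Get a 60x silicone objective of NA 1.30. Lenses of NA 1.05–1.25 give zones roughly two to three times as wide. They differ in more than aperture, so copy the working setup before changing anything.

2. Mount the larva with your cells as close to the coverslip as possible. In gel, the zone's axial width at half maximum is about 4 µm at 20 µm deep, roughly a third of that with 405 nm, but about 8 µm at 50 µm deep. Some conversion occurs outside those widths, and they are no guarantee for tissue.

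3. Measure power at the sample. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW, noting that the blue is in microwatts and the red in milliwatts.

4. Turn both lines on simultaneously. Scan a circle 4–5 µm across on the soma, at 2 µs per pixel, for several seconds to a minute.

5. In a spare larva, convert several cells this way and several at 405 nm, all at your working depth. Bring them to equal, unsaturated red brightness so that the comparison is fair.

6. Collect stacks and look from the side for red cells over or under each target.

If both methods leave the neighbors clean, keep 405 nm. If both spread, try shallower targets, and the 60x lens if you had substituted another, before considering a filter. If only blue plus red is clean, trace your axons with primed conversion.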